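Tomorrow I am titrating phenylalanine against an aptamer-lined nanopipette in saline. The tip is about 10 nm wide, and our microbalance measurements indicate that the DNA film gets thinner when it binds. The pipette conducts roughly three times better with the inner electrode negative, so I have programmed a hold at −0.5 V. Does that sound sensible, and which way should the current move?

Read it at +0.5 V instead, and expect a drop. A thinner film has denser charge, which boosts your large current and suppresses your small one. It probably also passes ions less readily, suppressing both. Binding thus tends to cancel itself out at negative bias, while the two effects combine at positive bias. A swelling film would give a rise there.

Plot (I − Iblank)/Iblank at +0.5 V against concentration. Collect full sweeps to confirm the pattern for your aptamer, and don't mistake a flat negative branch for failure.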